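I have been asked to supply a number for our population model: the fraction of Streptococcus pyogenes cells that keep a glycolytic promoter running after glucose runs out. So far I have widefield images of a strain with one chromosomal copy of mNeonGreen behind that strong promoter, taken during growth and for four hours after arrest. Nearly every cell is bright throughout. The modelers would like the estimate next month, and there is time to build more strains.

I cannot count bright cells as active, because plain mNeonGreen lingers for many hours once division stops. My reflex is to add the ASV version of the ssrA degradation tag, but in this species it leaves single-copy mNeonGreen almost invisible. I would then score working cells as silent and hand over a fraction that is too low.

I will use the species' own full tag with the LDD ending instead. Although often considered stable, it should keep cells visible while clearing about half their signal in three hours. That expectation has a narrow basis, so I will check it.

First, growing cells must clearly outshine a promoterless control at the same locus. Next, if the strain is susceptible, I will block translation with 100 µg/mL spectinomycin, alongside a water control, and calculate k = −ln(F(t)/F(0))/t from background-subtracted fluorescence. Finally, I will repeat the block at arrest. Silent cells will be dimmer but still visible, so my estimate must rest on how many untreated cells stay brighter than the blocked distribution.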